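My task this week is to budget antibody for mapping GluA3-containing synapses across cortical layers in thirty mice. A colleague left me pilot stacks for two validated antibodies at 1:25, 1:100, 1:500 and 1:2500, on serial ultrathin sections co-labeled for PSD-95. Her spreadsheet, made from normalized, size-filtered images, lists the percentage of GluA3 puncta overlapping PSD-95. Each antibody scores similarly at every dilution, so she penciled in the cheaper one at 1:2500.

Before pricing anything, I need to know how many synapses that dilution finds. Her steady percentages are what I would expect from this pipeline even if the stain were far too weak. Puncta on and off synapses drop out in step, leaving the ratio intact while a hundredfold dilution loses around half or considerably more of the detections. Our maps would inherit that shortfall.

Her spreadsheet does help me choose the product. I will favor the antibody with the higher ratio of detected synapses to GluA3 puncta, turning to density if they are close.

For the dilution, I will recover the synapse counts and divide each by its stack volume, comparing the same layer. I want the most economical dilution that keeps density near the top of the series. Values far above one excitatory synapse per µm³ would make me suspect nonspecific binding. Since the general pattern has little replication behind it, I will confirm my choice on another ribbon.

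The order is then ribbon count × staining volume per ribbon ÷ dilution factor, plus a reserve for repeats.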